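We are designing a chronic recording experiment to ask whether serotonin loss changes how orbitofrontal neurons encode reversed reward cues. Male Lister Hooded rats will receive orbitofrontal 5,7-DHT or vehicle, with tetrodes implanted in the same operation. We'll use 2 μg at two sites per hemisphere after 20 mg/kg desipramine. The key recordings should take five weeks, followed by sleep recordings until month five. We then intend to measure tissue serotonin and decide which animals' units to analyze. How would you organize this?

The sleep recordings push your tissue collection past three months. By then, orbitofrontal serotonin can look like sham even in rats whose reversal learning was impaired, although about four fifths is missing at three weeks. Selecting units by that assay could cost you good recordings, and you still wouldn't know the depletion while they were made.

1. Before surgery, add rats for two earlier collections, each with at least five lesioned animals and five shams. Use more if your assay is variable. This is the most important change.
2. Operate on everyone in one batch. Match infusions, implants, anesthesia, analgesia, feeding and training, so that the extra rats represent the recorded ones.
3. Begin the key recordings around week three if the tetrodes are ready. This is simply cautious scheduling, since whether delay weakens behavioral effects is unsettled.
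4. Randomly select the first set and take its tissue as those recordings begin. Take the second as they end, because your claim covers all five weeks. Assay the remaining animals in month five.
5. Always compare orbitofrontal tissue with orbitofrontal tissue from shams collected at the same time. Avoid normalizing to medial prefrontal cortex, where serotonin can rise after this lesion.
6. Calculate depletion as 100 × (1 − lesion mean/sham mean), and put confidence intervals on each estimate and on the changes between times. A late comparison that merely misses significance is insufficient to show recovery.

These collections validate the procedure, without establishing each recorded rat's lesion. A strong early loss that clearly diminishes shows recovery. Regrowing fibers are the probable reason, but confirming that takes fiber staining.

If the first collection shows weak depletion, correct the procedure before interpreting the recordings. If depletion remains strong through month five, use terminal assays for future runs of this protocol and length. If it is strong during the key recordings and fades afterward, keep the extra collections and include units from rats whose final serotonin is normal.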